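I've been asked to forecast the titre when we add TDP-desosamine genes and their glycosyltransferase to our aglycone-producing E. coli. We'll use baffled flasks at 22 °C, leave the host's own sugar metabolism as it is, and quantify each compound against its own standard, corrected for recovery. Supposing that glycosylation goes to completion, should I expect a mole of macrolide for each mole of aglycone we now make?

The obvious worry is that the amino sugar changes extraction and ionization, but separate standards and recovery corrections cover that. What catches my eye is that we're adding a consumer without enlarging what it feeds on. Claimants on a fixed pool gain at each other's expense. In proteomics, wrong candidate sequences win spectra away from the true peptide, which then goes unreported.

Our desosamine enzymes will contend with host pathways for TDP-4-keto-6-deoxy-D-glucose. Competition alone would lead me to expect leftover aglycone. The odd, unexplained fact about this system is that total output can instead drop to a few percent, all of it glycosylated. I should therefore be ready for much less than mole for mole.

Nor can I let complete conversion persuade me that there's enough sugar. I'll grow the present strain alongside the new one and calculate R, the new strain's molar glycoside plus aglycone over the old strain's aglycone. I'll treat 1/R as rough headroom only. If R is far below one, I'll knock out whichever of rmlC, wecDE and vioAB we have, keeping rmlA and rmlB, since that can lift titre more than tenfold.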